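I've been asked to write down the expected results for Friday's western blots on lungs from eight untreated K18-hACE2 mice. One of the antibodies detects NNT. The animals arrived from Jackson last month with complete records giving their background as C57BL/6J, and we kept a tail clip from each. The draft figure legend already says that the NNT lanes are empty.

I can't predict empty lanes from those records. C57BL/6J has the Nnt deletion, but this transgenic started on C57BL/6J × SJL/J, and all eight could carry an intact copy. How common that allele is in current stock isn't established, so I'll test every tail clip with PCR that distinguishes intact from deleted Nnt. I'll expect full-length protein wherever there is at least one intact allele, and none in deletion homozygotes. Until then, either result is plausible, and both the legend and the background assignment will have to wait.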